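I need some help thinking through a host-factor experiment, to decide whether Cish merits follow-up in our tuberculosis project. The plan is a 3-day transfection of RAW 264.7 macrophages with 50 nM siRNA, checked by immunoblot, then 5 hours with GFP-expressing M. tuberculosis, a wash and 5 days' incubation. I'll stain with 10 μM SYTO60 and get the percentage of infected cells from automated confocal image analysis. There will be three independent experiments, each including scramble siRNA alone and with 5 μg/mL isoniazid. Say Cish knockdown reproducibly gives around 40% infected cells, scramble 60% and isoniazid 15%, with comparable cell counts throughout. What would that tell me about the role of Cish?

Your knockdown and scramble wells share the transfection, bacteria, stain and analysis, so I'd ask which errors could affect them unequally.

GFP doesn't strictly report viability, and dead bacteria can remain fluorescent. However, to create this difference, knockdown would have to hide bacteria in a third of otherwise positive cells. Comparable cell counts argue against selective loss or dilution by proliferation, and isoniazid shows that the readout responds to restricted growth. A large change in cell outlines could bias scoring, but that is unlikely and easy to spot in your SYTO60 images.

Scramble also can't cancel sequence-specific off-target effects, and the immunoblot only confirms that Cish fell. At 50 nM, that deserves a second independent siRNA or a rescue.

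I'd read the result as good initial evidence that Cish favours M. tuberculosis infection in these cells, and it merits follow-up. The fall from 60% to 40% is a one-third reduction in detectably infected cells, which needn't equal the reduction in bacterial numbers. A single endpoint can't separate uptake from replication, survival or spread, so alongside the second siRNA I'd add a measurement just after the 5-hour wash, bacterial area per cell and day-5 colony counts.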